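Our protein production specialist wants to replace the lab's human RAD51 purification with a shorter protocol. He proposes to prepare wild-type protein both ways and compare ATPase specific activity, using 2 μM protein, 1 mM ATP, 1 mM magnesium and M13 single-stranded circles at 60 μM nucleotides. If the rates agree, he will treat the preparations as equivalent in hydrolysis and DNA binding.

The DNA concentration needs changing before agreement would be persuasive. His recipe supplies 30 nucleotides per protomer, and in this buffer wild-type RAD51 runs more slowly with a large surplus of circular ssDNA than at its optimum. Such a surplus can bring wild type and a variant to almost the same rate despite a nearly twofold difference at 3 nucleotides per protomer. A difference between preparations could conceivably vanish too.

He should use one-tenth as much DNA, keep its storage buffer low and the same in both reactions, and divide each initial rate by the mass of RAD51 present. Running both preparations at 0, 3, 6, 12 and 60 μM nucleotides will reveal whether the reference slows or any gap closes. In either event, the reference preparation's optimum is the place to compare.

Even curves that crest together would leave binding unsettled. For that, he should compare the amounts of protein needed to form complexes in a gel shift.

We should switch protocols only if the preparations agree both at the lower DNA level and on the gel.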